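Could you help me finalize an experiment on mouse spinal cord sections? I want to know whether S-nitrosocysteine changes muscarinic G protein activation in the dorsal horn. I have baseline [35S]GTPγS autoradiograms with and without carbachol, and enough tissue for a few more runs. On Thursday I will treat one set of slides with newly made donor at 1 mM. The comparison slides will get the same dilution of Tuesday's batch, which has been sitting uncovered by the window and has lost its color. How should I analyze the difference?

Tuesday's batch has had two days of light and air, and such stock can nearly abolish receptor-stimulated binding in rat brain sections. If it does that in your tissue, fresh donor will look strongly enhancing even if it does nothing. Nobody should assume that this limited observation carries over to mouse cord, but lost color cannot tell you that the batch is inactive.

Run four groups: untreated, pH-matched vehicle, fresh donor and old donor. Measure basal binding in each, and express responses as 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

Alongside carbachol, test other receptors that respond in your sections, including adenosine A1, which fresh donor barely affects in brain. If the old batch flattens them all, suspect nonspecific interference and drop it as a control. Keep it only if it behaves like vehicle.

For specificity, check that 1 mM reduced glutathione during labeling reverses the fresh-donor effect. Then see whether fresh S-nitrosoglutathione reproduces it while nitroprusside and 8-bromo-cGMP do not. That would support S-nitrosylation, although S-thiolation could also explain it.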